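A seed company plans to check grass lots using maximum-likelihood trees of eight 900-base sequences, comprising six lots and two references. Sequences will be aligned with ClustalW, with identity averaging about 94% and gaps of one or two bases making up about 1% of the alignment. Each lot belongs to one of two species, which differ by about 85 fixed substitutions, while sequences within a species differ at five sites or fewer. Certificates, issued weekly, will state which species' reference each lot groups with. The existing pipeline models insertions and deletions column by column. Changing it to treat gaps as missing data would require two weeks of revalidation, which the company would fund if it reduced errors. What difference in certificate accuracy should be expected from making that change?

A certificate changes only if the treatment of gaps moves a lot from one species' reference to the other, so the issue is whether gaps could outweigh the substitutions.

Gaps occupy about 0.01 × 900 = 9 alignment columns. Each lot differs from its own reference at five sites or fewer and from the other at about 85, giving a margin of roughly 85 − 5 = 80 sites. That evidence is retained under either treatment.

Modeling indels column by column does have a flaw, because a two-base gap arising from one event is counted as two. This can distort branch lengths and inflate support, and with long gaps it can change a tree. Here, however, gaps are only one or two bases long. Even if all nine columns favored the wrong reference, they would face about 85 substitutions favoring the right one. Real indels are also more likely to follow the species boundary than to contradict it.

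Alignment error could matter if ClustalW shifted long stretches or imposed its guide tree on ambiguous regions. At 94% identity with such short gaps, uncertainty should be confined to a few neighboring bases. Shared sequencing errors in homopolymers could create misleading gaps, but those are limited by the same small gap total.

The tree itself offers little room for trouble. Two tight clusters separated by one long internal branch are an easy case, without the long terminal branches that cause long-branch attraction. Gap treatment could rearrange lots within a species, where very few sites distinguish them, but those relationships never appear on a certificate. A third species being forced into the nearest group is excluded because every lot belongs to one of the two. Any mislabeled sample would be misreported equally by both versions.

The expected difference in certificate accuracy is therefore effectively zero, with high confidence. The company should keep the existing pipeline and forgo the two weeks of revalidation.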